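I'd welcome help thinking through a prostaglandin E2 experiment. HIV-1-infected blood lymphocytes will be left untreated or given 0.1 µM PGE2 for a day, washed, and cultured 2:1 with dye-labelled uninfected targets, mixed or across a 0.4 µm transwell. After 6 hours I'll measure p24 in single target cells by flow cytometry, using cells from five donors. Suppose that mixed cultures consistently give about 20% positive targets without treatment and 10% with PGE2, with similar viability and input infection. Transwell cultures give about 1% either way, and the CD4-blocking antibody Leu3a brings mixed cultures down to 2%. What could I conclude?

If this experiment gave a wrong answer despite good controls, the likeliest source would be the meaning of a p24-positive target. Six hours is too short for appreciable new Gag synthesis after entry, reverse transcription and integration. The signal therefore represents viral material acquired from infected cells, including bound or endocytosed particles. Leu3a and the transwell would suppress this uptake just as they would suppress productive infection. This limits the claim to transfer, but the assay measures transfer well.

A second possibility is that an infected cell stuck to a labelled target is scored as one positive event. Such pairs also depend on contact and CD4, so both controls would look correct. However, they would have to make up about half of the untreated positives, and disappear with PGE2, to explain the whole difference. That is unlikely with proper single-cell gating, particularly as conjugates carry the much brighter p24 signal of a producer cell and can be recognised.

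Finally, residual PGE2 could act on the targets. Ordinary washing should dilute 0.1 µM by a thousandfold or more, leaving too little to plausibly halve uptake. Similar viability and input infection also argue against there simply being fewer infected cells to supply virus.

The reasonable conclusion is that pretreating infected lymphocytes with PGE2 roughly halves contact-dependent, largely CD4-dependent transfer of HIV-1 p24 to targets. Subtracting the Leu3a background gives about 18% versus 8%, a reduction of roughly 55%. Cell-free transfer contributes little over this period, and the 1% transwell values are too near the floor to show whether PGE2 affects it. The data do not identify the mechanism or establish reduced productive infection, which would need a later readout with a reverse transcriptase inhibitor control.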